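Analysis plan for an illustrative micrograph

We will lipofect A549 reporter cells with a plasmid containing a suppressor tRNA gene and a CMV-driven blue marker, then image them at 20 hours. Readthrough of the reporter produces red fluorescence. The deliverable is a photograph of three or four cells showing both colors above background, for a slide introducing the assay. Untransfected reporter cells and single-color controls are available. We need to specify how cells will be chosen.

We will use the combined plasmid and select cells by inspection.

A Pol II marker on a suppressor tRNA plasmid does sharply reduce the share of lipofected A549 cells with readthrough, even though CMV marker counts and responder brightness appear normal at 20 hours. A project depending on yield would therefore compare the responding percentage of all live cells against the marker-free plasmid, at matched copies and total DNA, and would test a separate marker plasmid if it fell short. Our deliverable requires only a few cells. The combined plasmid makes both products in some cells, and their frequency has no bearing on the picture.

Background will be set from untransfected reporter cells, and bleed-through will be checked with the single-color controls. We will keep exposures constant, scan for healthy cells exceeding background in both channels, and apply the same display settings to samples and controls. The caption will describe them as selected examples. Imaging will finish once we have three or four clear ones.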